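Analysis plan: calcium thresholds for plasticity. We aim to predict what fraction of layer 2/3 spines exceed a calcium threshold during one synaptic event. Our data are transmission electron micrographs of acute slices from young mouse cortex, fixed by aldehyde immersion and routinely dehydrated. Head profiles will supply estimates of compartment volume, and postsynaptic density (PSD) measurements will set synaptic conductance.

Geometry will be corrected structure by structure before simulation, because this processing can reduce heads without altering PSDs. Raw volumes could exaggerate calcium rises about 1.8-fold and push too many spines over threshold. A global enlargement would instead overstate conductances by roughly half.

Initial runs will use head diameter ×1.22, head volume ×1.81 and PSD dimensions ×1. Necks will not receive the head factor.

Because support for these values is limited and findings vary among laboratories, we will verify them locally. Tissue from each calibration mouse will be divided between our protocol and prompt high-pressure freezing with freeze-substitution, with layer, resin and orientation matched. From about 300 random profiles per arm, we will fit the head-area multiplier k that minimizes χ² between distributions. Diameters will then scale by √k and volumes by (√k)³. Curved PSD lengths will be compared on their own.

We will accept a single head factor only if the distributions align across all sizes, and we will examine agreement between mice. The fraction above threshold will be reported with and without correction.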